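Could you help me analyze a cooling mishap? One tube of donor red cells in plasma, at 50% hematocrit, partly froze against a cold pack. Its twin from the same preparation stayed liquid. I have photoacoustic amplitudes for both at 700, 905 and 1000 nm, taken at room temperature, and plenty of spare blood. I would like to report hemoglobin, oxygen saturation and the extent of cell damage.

A quick calculation would probably report that the frozen tube lost hemoglobin, although it is all still there. In concentrated blood, apparent hemoglobin from near-infrared amplitudes drops about 1% for each percent of cells lysed. You can use that drop to estimate the damage.

1. Confirm that the geometry matched, and divide the amplitudes by fluence and gain.
2. With tabulated extinction coefficients, solve P = εHb·a + εHbO2·b at 700 and 905 nm. Call a + b T for the damaged tube and T0 for its twin.
3. Calculate lysis as 1 − T/T0 and intact hematocrit as 50% × T/T0.
4. Mix spare blood with its fully lysed, clarified counterpart to cover 0–30% lysis. Fit estimated against known lysis and correct your result, since the formula tends to run high near the top and its supporting evidence is limited.
5. Report total hemoglobin from an independent assay.

For saturation, use b/(a + b) from 700 and 1000 nm. The shared loss mostly cancels there, but verify it separately because photoacoustic values can read well below spectrophotometry.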